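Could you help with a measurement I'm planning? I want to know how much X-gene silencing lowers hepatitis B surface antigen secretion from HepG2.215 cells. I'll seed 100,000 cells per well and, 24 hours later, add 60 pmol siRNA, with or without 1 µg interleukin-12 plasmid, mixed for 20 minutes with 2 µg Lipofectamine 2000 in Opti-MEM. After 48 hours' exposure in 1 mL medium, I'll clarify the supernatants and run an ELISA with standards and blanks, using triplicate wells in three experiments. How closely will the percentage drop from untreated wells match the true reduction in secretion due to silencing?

Your ELISA responds to the surface antigen accumulated in each well, which depends on both cell number and secretion per cell. The reagents shouldn't appreciably disturb detection, and because the viral transcripts share the X region, your siRNA can directly deplete surface antigen mRNA.

The main competing explanation is that the lipid complexes kill cells or slow their growth, which untreated wells wouldn't reveal. However, 2 µg Lipofectamine in 1 mL with 60 nM siRNA is an ordinary dose, and HepG2-derived cells generally tolerate it reasonably well. With no silencing at all, I'd expect a drop of roughly 0–15%, perhaps somewhat more with plasmid. If true silencing were 60%, a 10% nonspecific loss would make it read as 64%. Toxicity would need to remove a third or more of the output to rival a substantial knockdown, which is unlikely here, although a small loss could explain a weak result.

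Interleukin-12 itself should contribute little, since its antiviral action depends mainly on T and NK cells, which are absent. The plasmid does compete for lipid and could change siRNA delivery, so take your silencing estimate from the siRNA-only wells.

I'd expect that percentage to be a reasonable estimate of the reduction over the 48 hours, probably overstating a strong knockdown by roughly ten percentage points or less. Give all wells the same fresh medium at transfection, including the same Opti-MEM and serum content. A non-targeting siRNA with matched lipid and an endpoint viability reading would measure the small remaining bias, and you'd need them before attributing a drop of only about 20% to silencing.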